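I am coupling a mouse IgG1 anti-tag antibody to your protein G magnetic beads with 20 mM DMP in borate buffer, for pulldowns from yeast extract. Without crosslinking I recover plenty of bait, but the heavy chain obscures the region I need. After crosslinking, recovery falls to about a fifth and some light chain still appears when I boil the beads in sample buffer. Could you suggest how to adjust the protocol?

The likeliest cause is that DMP is modifying lysines in or near the antigen binding site, so I would use less crosslinker and elute more gently. Some light chain is expected after boiling with reducing agent, because protein G mainly contacts the heavy chain and many light chains remain attached only through disulfides.

Mouse IgG1 can also wash off protein G during coupling at pH 9. To check, boil equal bead samples taken before the borate washes and just before adding DMP. Less heavy chain in the second means antibody loss, while equal amounts point towards DMP damage.

For the next attempt:

1. Bind about 5 µg of antibody per 25 µl of bead slurry for an hour, staying within the stated capacity. Keep an uncrosslinked portion for comparison.
2. Wash twice, briefly, in 0.2 M sodium borate, pH 9.
3. Compare 2, 5 and 10 mM DMP for 20 to 30 minutes at room temperature. Dissolve it immediately before use and check that the pH stays above 8.
4. Quench in 50 mM Tris, pH 7.5, for 15 minutes.
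5. Remove uncoupled antibody with a one-minute wash in 0.1 M glycine, pH 2.8, then neutralise immediately. Skip this for one portion, since acid damages some antibodies.
6. After the pulldown, elute in sample buffer without reducing agent at 65 °C for ten minutes. Transfer the eluate off the beads, and only then add 50 mM DTT and boil.

Blot the unbound fraction alongside each eluate to distinguish poor capture from poor elution, and choose the lowest DMP concentration that clears your region.

If antibody is washing off or recovery stays low, try 1 to 5 mM BS3 in PBS for 30 minutes. You could also skip crosslinking and elute with tag peptide, if one is available. For a western readout, the easiest solution is your original uncrosslinked pulldown with a light chain specific secondary or an HRP-conjugated primary.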